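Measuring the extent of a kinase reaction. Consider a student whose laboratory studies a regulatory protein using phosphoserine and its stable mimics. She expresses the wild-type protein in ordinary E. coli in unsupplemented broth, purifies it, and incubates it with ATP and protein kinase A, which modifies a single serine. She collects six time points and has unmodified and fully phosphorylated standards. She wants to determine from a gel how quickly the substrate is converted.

Data of this kind arise as the kinase transfers phosphate from ATP to serine, creating a mixture of two forms. In a Phos-tag gel, the phosphorylated form binds an immobilized metal complex and falls behind the unmodified one.

Run length needs special care when a protein contains the CH2 phosphonate analog of phosphoserine. That species can migrate far above both natural forms and become diffuse during long runs, so one stops early and leaves the natural forms unresolved. Here, however, the protein was made without any analog and modified with ATP. It carries ordinary phosphoserine, and stopping early could merge the very bands to be measured.

The usual procedure therefore applies. Load the time points beside both standards, and run the gel long enough to separate those standards cleanly. Stain it, subtract background, and measure both bands within the linear range of detection. For each lane, calculate the phosphorylated fraction as shifted / (shifted + unshifted), and plot it against incubation time. The early slope, multiplied by the substrate concentration, gives the initial rate.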